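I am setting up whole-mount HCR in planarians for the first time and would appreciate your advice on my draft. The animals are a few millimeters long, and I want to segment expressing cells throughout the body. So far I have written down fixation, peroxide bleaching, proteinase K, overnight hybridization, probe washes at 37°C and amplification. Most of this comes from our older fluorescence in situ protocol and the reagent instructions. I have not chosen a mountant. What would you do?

Your biggest improvement will come from replacing the digestion with DEEP-Clear S1. Put the worms in it after bleaching, for 30 minutes at 37°C, and wash with 5× SSC containing 0.1% Triton X-100. It may seem odd to use a depigmenting solution on white animals, but it makes buried cells much brighter and more uniformly stained. Proteinase K carries the staining inward while doing little for intensity, and segmentation needs both. Keeping it as an additional step buys you nothing.

Next, move the probe washes to the bench. Four changes of HCR wash buffer, 30 minutes apiece at around 23°C, should give you about three times as much signal. Hybridization stays at 37°C, although two hours with 10 nM probes is enough.

For mounting, pick ProLong Glass if scans will be long, or otherwise Fluoromount-G. Scale S4 would erase your staining.

These recommendations come from a single group working on small Schmidtea, so judge your first batch in individual deep sections. The lower wash temperature also calls for a sample without probes and one known to lack the target.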